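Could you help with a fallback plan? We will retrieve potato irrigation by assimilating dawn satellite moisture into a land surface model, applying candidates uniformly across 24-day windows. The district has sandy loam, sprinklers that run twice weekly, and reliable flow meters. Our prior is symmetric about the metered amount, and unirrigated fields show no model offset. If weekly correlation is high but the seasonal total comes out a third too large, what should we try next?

Many people would blame a prior that reaches too far upward, but yours is centred on the truth. I would look instead at the part of the model you have specified without testing, which is how input is distributed in time.

When such a choice leaves out a real contribution, the adjustable terms swell to cover it. Brain blood-flow scans suffer from this: unless the analysis allows for labelled water in the fluid beside the cortex, it counts that water as extra cortical flow.

Your missing contribution may be the wetness that comes from pulsing, and only the irrigation amount can swell to replace it. You might then discard a workable method as inaccurate.

The same water can leave modelled soil wetter on average when delivered in bursts, probably because less evaporates. An offset of 0.01 cm³/cm³ can change the answer by a fifth or more. Uniform application can therefore overshoot by roughly 30% for twice-weekly watering, or half for daily morning watering, while correlation stays high. Groups disagree on how widely this holds, so build a synthetic twice-weekly season and retrieve it both ways. If matching the schedule removes most of the excess, rerun your data with the actual days and hours in every particle.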